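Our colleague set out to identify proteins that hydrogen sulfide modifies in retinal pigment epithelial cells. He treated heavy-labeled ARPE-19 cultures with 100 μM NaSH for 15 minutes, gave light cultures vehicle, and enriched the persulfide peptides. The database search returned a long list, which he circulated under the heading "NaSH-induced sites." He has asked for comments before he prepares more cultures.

The heading is premature, because untreated cells also yield many persulfide peptides. His pulse may have added nothing measurable. Short NaSH treatments can leave site ratios essentially flat, as happens in HEK293 cells, in an assay where polysulfide or prolonged GYY4137 raises most sites. He should not assume failure either. Laboratories differ, and sulfide salts can raise total persulfidation in other cell types over 1 to 24 hours. What accounts for the difference is untested.

Before scaling up, he should run an ARPE-19 pilot comparing vehicle, his pulse, and a polysulfide positive control of 200 μM Na₂S₄ for 30 minutes. He should normalize treated-to-vehicle ratios to the median of non-cysteine peptides in the unenriched input and compare the distributions.

A reproducible NaSH shift would justify continuing. A shift with Na₂S₄ alone would show that the assay works and that his pulse gives no detectable induction, although rare sites could be missed. He should then check total persulfidation and vary dose and duration. If neither shifts, the reagents, enrichment, and normalization need attention.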